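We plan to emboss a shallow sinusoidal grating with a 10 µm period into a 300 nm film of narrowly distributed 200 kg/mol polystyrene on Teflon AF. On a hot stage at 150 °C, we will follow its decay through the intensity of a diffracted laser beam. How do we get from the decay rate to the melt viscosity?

The decay rate depends on both the viscosity and the motion at the substrate. Stepped polystyrene films slip on this coating even during slow levelling, so the derivation should allow for slip.

Assume a Newtonian melt and gentle slopes. Surface curvature produces a pressure p = −γ ∂²h/∂x², where γ is surface tension. Take the free surface to be stress-free, and set the velocity at the substrate equal to a slip length b times the velocity gradient there. Integrating through the thickness gives the flux

Q = −[(h³ + 3bh²)/(3η)] ∂p/∂x.

With v = γ/η, conservation of volume gives

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

Now substitute h = h₀ + A cos(qx), with q = 2π/period, and assume A is small. The amplitude decays exponentially at the rate

Γ = (v/3)h₀³q⁴(1 + 3b/h₀).

The first-order intensity of a shallow grating varies as A², so it decays at 2Γ.

One rate cannot determine both v and b. For long chains in step levelling, b plateaus near 350 nm, which would make the bracket about 4.5 here. The theory therefore predicts that setting b = 0 would give a viscosity four to five times too low. Dewetting values, roughly a hundred times larger for the longest chains, are no substitute.

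To separate the unknowns, anneal an identical grating on uncoated silicon alongside. There b = 0, so v = 3Γ_Si/(h₀³q⁴). For equal measured thicknesses, the ratio of rates gives

b = (h₀/3)(Γ_test/Γ_Si − 1).

The derivation assumes b is much smaller than h₀, which is stretched here, although for steps an intermediate-slip model raises b by only about 30% at worst. Because a grating may impose different shear rates, treat 350 nm as a planning value. Report η = γ/v from silicon, and measure b from the ratio.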